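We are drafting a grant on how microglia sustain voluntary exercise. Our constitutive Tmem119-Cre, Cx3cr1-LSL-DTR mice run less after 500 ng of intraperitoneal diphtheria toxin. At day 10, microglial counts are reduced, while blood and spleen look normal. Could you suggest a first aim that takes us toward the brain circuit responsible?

First establish whether microglia are responsible. Lung interstitial macrophages express both drivers and die at roughly tenfold lower doses, so you probably removed them too. Screen both genes across organs, then count brain, lung and other candidate populations after 0, 50, 150 and 500 ng, separating interstitial from alveolar macrophages. Harvest on days 1, 3 and 7, because recovery can hide the loss. Their influence on running is unknown, so test a dose confirmed to deplete them while sparing microglia throughout. Reduced running there would argue against an exclusively microglial cause.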